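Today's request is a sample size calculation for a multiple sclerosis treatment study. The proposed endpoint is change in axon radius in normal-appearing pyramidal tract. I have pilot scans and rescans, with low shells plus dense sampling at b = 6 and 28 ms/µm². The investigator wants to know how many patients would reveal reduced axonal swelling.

Rescan variance would give me a number quickly, but I might be powering a study of glial change. Before counting patients, I should see whether the endpoint behaves like a single axonal compartment. If so, its spherical-mean (SM) and spherical-variance (SV) versions will agree.

My inputs are the normalized zeroth- and second-order norms from Rician harmonic fits through order six, averaged over coherent segments to SNR ≥ 100. I convert them to y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3), fitting axial diffusivity D∥ at b ≤ 6. Both enter r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). For κ = 7γ²G²δ/(48D₀), I need the gyromagnetic ratio, gradient amplitudes, pulse width and D₀ ≈ 2.5 µm²/ms.

I will test paired offsets and set concordance between estimators beside concordance between visits. If realistic D∥ and noise cannot account for a mismatch, I will power for two effective MR radii and ask to drop the swelling claim.

An SV-only endpoint is no escape. It suppresses cell bodies, while glial processes can still enlarge it, though usually less than SM. Even matching radii would leave specificity unproven.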